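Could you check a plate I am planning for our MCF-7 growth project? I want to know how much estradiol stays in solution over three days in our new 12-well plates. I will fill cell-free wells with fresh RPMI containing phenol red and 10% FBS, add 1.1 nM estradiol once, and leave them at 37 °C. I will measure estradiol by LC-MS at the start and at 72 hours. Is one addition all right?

One addition is right. Unchanged medium causes trouble in growth assays because ER-positive breast cancer cells release something into it that blunts their response to estradiol, which is why those assays get a complete change every day. Your wells contain fresh medium and no cells. Nothing is there to release the factor, however it acts, and you are measuring a concentration, with no growth response to be masked. Dose once, leave the plate for 72 hours, and report the final estradiol concentration as a percentage of the starting one.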